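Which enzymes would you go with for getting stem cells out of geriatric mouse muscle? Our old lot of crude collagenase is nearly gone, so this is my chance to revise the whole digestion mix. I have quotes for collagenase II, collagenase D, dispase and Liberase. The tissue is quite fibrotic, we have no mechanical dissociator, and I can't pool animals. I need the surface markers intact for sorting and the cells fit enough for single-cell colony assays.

I'd buy collagenase II and dispase. That pairing handles fibrotic muscle without a dissociator and is well established for sorting on VCAM1 or integrin α7. Digestion itself activates p38 and JNK, reducing survival and colony growth, so keep it short and include 10 µM SB202190 plus 2.5 µM SP600125 from harvest through sorting (one-tenth strength for harvest and washes). For one mouse's hindlimbs, I'd do the following.

1. Trim off tendon and fat, mince finely and digest in 10 mL of collagenase II at 700 to 800 U/mL with 1 U/mL dispase in F-10 with 10% horse serum. Shake gently at 37°C for 20 minutes.
2. Let fragments settle and move the released cells into ice-cold medium with inhibitors. Give the fragments another 20 minutes in fresh mix, extending only if fibrosis keeps the yield low.
3. Pool, pass gently through a 20-gauge needle about ten times, wash cold and filter at 40 µm. Redigest stubborn pieces separately to spare the cells already released.
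4. Sort through a 100 µm nozzle straight into laminin-coated wells containing growth medium with FGF2 and no inhibitors.

Collagenase D has lower tryptic activity, so choose it if a marker proves sensitive, although I'd shorten the dispase exposure first. Liberase is better when consistency between lots matters most, but it needs its own titration and already contains a neutral protease, so omit dispase.

Before the old collagenase runs out, compare it with the new mix on opposite legs of one mouse. Include a DMSO-only portion, since the inhibitors' benefit is uncertain in geriatric muscle and they could mask age-related defects. Judge by cells per milligram, marker separation and colony formation, then reserve plenty of the new lot if it performs.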